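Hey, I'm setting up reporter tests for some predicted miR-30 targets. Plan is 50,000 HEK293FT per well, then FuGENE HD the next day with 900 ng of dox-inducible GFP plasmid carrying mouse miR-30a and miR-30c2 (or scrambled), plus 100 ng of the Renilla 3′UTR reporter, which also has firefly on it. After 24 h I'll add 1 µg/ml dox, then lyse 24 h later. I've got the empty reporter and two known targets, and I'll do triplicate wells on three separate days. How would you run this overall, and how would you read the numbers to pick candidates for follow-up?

I'd run it as planned and pick candidates that drop reproducibly against scrambled, using the known targets as your yardstick. Put every reporter with both miR-30 and scrambled on the same plate, give all wells dox, and check GFP before lysis.

Subtract background and calculate Renilla/firefly for each well, then average the triplicates. Divide miR-30 by scrambled for each reporter, and divide that by the same ratio for the empty reporter. Each day gives one value, so n is three, and statistics should use the log ratios.

As a rough guide, I'd expect the known targets at 0.5–0.8, and I'd follow up candidates at about 0.8 or below that fall on all three days.

This works because firefly on the same plasmid corrects for transfection, the 9:1 ratio means nearly every reporter cell also gets the miRNA, and the empty reporter removes effects unrelated to the UTR. For hits, mutate the seed match to see whether repression disappears, then check the endogenous protein.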